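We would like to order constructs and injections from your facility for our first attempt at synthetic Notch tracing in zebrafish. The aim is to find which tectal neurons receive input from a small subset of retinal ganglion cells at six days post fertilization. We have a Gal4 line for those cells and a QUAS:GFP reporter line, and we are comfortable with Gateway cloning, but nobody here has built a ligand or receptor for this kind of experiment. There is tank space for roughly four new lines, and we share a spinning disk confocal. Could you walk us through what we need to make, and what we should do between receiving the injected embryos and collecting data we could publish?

You need two Tol2 constructs with different heart or lens markers: a UAS-driven, tagged, presynaptically targeted CD19 ligand, and an elavl3-driven anti-CD19 synNotch receptor releasing QF. Try synaptobrevin and syndecan ligand fusions, since in flies neurexin fusions can label non-partners despite looking synaptic. This varies between labs and may differ in fish, so check that tectal cells with no processes in your axons' layers stay unlabeled. Expect some optimization, and consider zebrafish trans-Tango as a published alternative.

First, pilot each ligand with the receptor in Gal4/QUAS:GFP embryos, using about 25 pg each of DNA and transposase mRNA. For the receptor and the more selective ligand, raise 50 to 100 injected fish per construct, outcross at three months, and keep two independent lines each. Choose receptor lines with the least ligand-free GFP, and confirm that ligand reaches retinal terminals.

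Cross Gal4/ligand fish to receptor/reporter fish, expecting one larva in sixteen with everything. Image at six days, using PTU or nacre to suppress pigment.

For publication, compare about ten larvae per group across three clutches, including ligand-free and receptor-free siblings, and validate some connections functionally. Allow nine to twelve months.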